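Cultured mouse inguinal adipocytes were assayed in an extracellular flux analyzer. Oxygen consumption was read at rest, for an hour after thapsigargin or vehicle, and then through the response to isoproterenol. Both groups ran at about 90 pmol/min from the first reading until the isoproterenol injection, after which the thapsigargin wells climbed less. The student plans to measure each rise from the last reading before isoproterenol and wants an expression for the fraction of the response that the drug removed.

Respiration stayed level throughout the hour in thapsigargin, and that settles the choice of baseline.

To see why, build a trace from its parts. A well starts at an untreated rate B. The drug moves it by an amount s, giving D = B + s, and the agonist takes it to a peak P. The increment the student plans to use is therefore:

P − D = (P − B) − s.

When thapsigargin raises resting respiration, s is positive, and this increment shrinks even if the peak is untouched. With a steady vehicle baseline, apparent inhibition is then inflated by s divided by the vehicle response. Such traces must be measured from B.

Here s is zero in both groups, so P − D equals P − B and the planned calculation is right. Using group means:

Sensitive fraction = 1 − (P − D)drug / (P − D)vehicle.

The smaller climb reflects a real fall in stimulated respiration. Report the fraction alongside the traces. Attributing it to SERCA, the drug's target, requires the usual exclusion of toxicity and independent support, such as SERCA2 knockdown.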